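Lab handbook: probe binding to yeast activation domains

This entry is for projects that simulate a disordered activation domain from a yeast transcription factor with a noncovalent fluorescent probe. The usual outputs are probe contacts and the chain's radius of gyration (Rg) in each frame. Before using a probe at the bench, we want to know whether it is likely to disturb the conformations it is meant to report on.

1. Set up a probe-free (apo) simulation alongside the probe run, matching the protocol and roughly the length. Frames where the probe has drifted off are an unsafe substitute. In replica exchange simulations of a disordered androgen receptor fragment, such frames are about 1 Å more expanded than apo, creating apparent compaction. For our yeast domains, start with no assumption about whether the baselines match.

2. Sample both systems alike, so that protocol differences are not mistaken for probe effects. For a chain of around 56 residues, a workable setup is REST2 with 16 replicas over solute temperatures of 300–500 K, 4.0–5.0 μs per replica, a 7.5 nm box and 20 mM NaCl.

3. Sort the frames of the 300 K replica, which represents the unscaled system. A frame is bound if any heavy atoms of protein and probe come within 6.0 Å.

4. Calculate bound, unbound and apo Rg with blocking errors, because neighboring frames are correlated. When unbound and apo differ beyond error, record both and try longer runs or independent repeats before claiming a size change. Slow sampling is one possible source of such a gap, and it would affect the apo run as well.

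5. Calculate helicity even when the sizes agree, since a steady mean can hide a substantial gain in compact helical states. Use Sα = Σ(1 − x⁸)/(1 − x¹²) across six-residue windows, taking x as the Cα RMSD from an ideal helix divided by 1.0 Å.

6. Plot free energy over Rg and Sα for bound and apo frames, to see where population moves. Outline the compact helical state with Sα > 6.0 and Rg < 1.3 nm at first, then adjust to the domain's apo surface. Vary the Sα cutoff so that the result does not hinge on one boundary.

7. Record both bound-minus-apo differences, in Rg and in compact helical population. Flag the probe as perturbing when that population shifts beyond error across the cutoffs, even if Rg is unchanged, or when a size change holds up after step 4.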